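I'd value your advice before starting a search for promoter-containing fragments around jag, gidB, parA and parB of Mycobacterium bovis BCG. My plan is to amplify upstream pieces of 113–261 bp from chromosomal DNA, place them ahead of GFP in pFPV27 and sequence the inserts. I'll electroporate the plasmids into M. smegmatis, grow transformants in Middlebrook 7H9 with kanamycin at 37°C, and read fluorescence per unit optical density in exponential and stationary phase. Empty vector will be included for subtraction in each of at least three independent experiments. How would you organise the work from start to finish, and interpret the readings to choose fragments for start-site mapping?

Using M. smegmatis assumes that it will recognise BCG promoters. Its principal sigma factor is nearly identical to BCG's in the promoter-binding regions, and these are conserved housekeeping genes, so wholesale failure is unlikely. Strength and regulation may differ, but that would rarely stop you finding active fragments.

Subtraction assumes that empty-vector cells share the autofluorescence, vector read-through and light scattering of the test cells. With the same host, backbone and medium, these should largely cancel at matched growth phase and density. Clumping or small copy-number differences could shift a marginal signal, but are unlikely to create one severalfold above background. GFP's stability matters more for comparing phases, since protein made earlier persists and accumulates as growth slows. A higher stationary reading therefore need not mean induction, although it still supports promoter activity.

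I would go ahead as planned. Design fragments to cover each upstream region, extending into the preceding gene where the gap is short, clone them in the forward orientation, and confirm sequence and junctions. Electroporate alongside empty vector, verify several colonies per construct, and grow them with kanamycin and Tween 80 to limit clumping. Start at equal density and sample at roughly OD600 0.5–0.8, then at a fixed time after the plateau, diluting into the reader's linear range. Subtract medium blanks from both measurements, divide fluorescence by density, and subtract the empty-vector value from the same phase and experiment.

Take forward fragments that are consistently above vector in either phase, beginning with the strongest and using any overlaps to narrow the position. Record negatives as inactive under these conditions, since a short piece may omit a needed element. Map starts by primer extension or 5′ RACE using RNA from the active transformants, then confirm them in BCG RNA.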